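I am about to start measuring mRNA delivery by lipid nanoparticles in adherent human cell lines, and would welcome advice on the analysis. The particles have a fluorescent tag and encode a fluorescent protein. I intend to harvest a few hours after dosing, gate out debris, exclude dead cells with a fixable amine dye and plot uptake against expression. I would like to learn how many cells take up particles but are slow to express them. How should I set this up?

Check your live gate against propidium iodide (PI) with Annexin V, and find where the non-expressing cells lie on scatter, before calling any of them slow.

Trypsinised HeLa cells given MC3 particles develop a membrane-damaged population with low forward scatter, rising with dose to around 40%. It has almost normal uptake and virtually no reporter at four hours, just like the cells you hope to count. PI/Annexin V labels all of it, but eFluor 450 labels only about half, perhaps owing to poorer entry. The scatter change also occurs in several other human cancer lines and with SM-102 or empty particles. The staining gap and weak expression could well carry over to your system.

1. Harvest treated and untreated wells at your intended dose and time. Compare their plots for a second cloud with lower forward scatter and similar side scatter, keeping the debris threshold low enough to see it. Normal-looking attached cultures do not rule it out.

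2. Split each sample and stain one half with your amine dye.

3. Resuspend the other half, unfixed, in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V (1:200 is a reasonable start). Leave it for 15–30 minutes in the dark at room temperature, add 400 µL of buffer and run it unwashed. Should the colours collide, use matched wells given untagged particles with non-fluorescent cargo.

4. Display the particle-positive, reporter-negative cells from your usual live gate on scatter. Low forward scatter, with extra staining by PI/Annexin V in that region, points to damage.

5. Record each population's frequency, uptake and expression. Repeat across doses and times, as the low-scatter fraction changes with both.

If there is no second cloud and the stains match, keep your analysis. Otherwise, begin by counting non-expressers only among stain-negative cells in the main cloud, and list the damaged cells on their own.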